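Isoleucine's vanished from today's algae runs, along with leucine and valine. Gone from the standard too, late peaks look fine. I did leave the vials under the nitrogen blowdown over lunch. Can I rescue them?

Probably not those vials, but you can remake them from leftover hydrolysate. Assuming they were already derivatised, the long blowdown most likely evaporated the volatile early derivatives. Whatever remains may be isotopically fractionated, so concentrating or rederivatising it won't give trustworthy values.

1. Inject a good standard that missed the blowdown. If the three peaks return, evaporation is your answer. If they don't, check the solvent delay or backflush timing, then the inlet for leaks.
2. Derivatise fresh aliquots of hydrolysate alongside a new standard, using the same reagents. If none remains, hydrolyse more algae. If you only blew down free amino acids, they won't have evaporated, so suspect the GC timing or the later derivatisation and drying steps.
3. Use a gentle nitrogen stream at room temperature or on ice, and stop as soon as the solvent has gone, or just before if your protocol allows. Run the standard first, before committing the samples.

If the material is irreplaceable, keep the vials capped in the freezer. Late peaks such as phenylalanine may be usable if the standard from that blowdown gives its usual areas and isotope values, but flag them, because evaporation varies between vials.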